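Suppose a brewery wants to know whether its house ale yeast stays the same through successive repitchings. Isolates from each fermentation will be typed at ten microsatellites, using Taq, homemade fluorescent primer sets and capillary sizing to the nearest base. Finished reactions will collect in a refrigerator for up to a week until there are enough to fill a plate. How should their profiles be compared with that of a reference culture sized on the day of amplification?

Begin with what the instrument measures, which is a fragment's length at injection. That equals its length at the end of cycling plus anything gained while waiting. For an isolate and a promptly run reference, apart from sizing error:

observed difference = genetic difference + gain during storage.

Comparing the profiles directly assumes that the last term is zero. Yet Taq is still active in a finished reaction. In the human Y-STR kit Y43CS, it creates a peak about one base longer, probably by adding another untemplated nucleotide to A-tailed strands. This peak grows at 4°C and supplants susceptible alleles within days at room temperature. Should the yeast markers behave similarly, an unchanged culture would look like a new variant.

Now let f be the fraction of molecules lengthened. The original peak scales with 1 − f and the new one with f. There is a single tidy peak both at f = 0 and at f = 1, so peak shape cannot establish that storage was harmless. That takes a comparison in which the genetic difference is zero.

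1. Amplify the reference culture and size one portion immediately.
2. At the same moment, stabilize a second portion. Freeze it at −20°C, bring it to about 3 mM EDTA, or mix 30 µL formamide into 10 µL product.
3. Leave a third untreated for the full week, including any time it would realistically spend warm.
4. Run both stored portions and compare them with the first trace.

If neither has moved, the storage term is negligible under those conditions. If only the untreated portion gains a longer peak, every delayed reaction needs stabilizing, and any already shifted needs reamplifying. Another denaturation cannot subtract a base, and extra enzyme or a prolonged final extension raises f.

Until that comparison clears the refrigerator, the brewery should collect its week's reactions at −20°C, freezing each straight from the cycler.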